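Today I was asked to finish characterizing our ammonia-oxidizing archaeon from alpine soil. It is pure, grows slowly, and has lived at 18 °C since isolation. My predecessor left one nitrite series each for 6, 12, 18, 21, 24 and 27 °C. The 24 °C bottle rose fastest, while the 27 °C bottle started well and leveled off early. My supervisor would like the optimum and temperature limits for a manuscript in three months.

All those bottles were seeded with cells grown at 18 °C, so I do not yet know whether this organism can keep growing at 24 °C. Picking the steepest curve could reward a burst that disappears on subculture. The early plateau at 27 °C already looks like inhibition.

My criterion will be the highest rate that persists for at least three passages. Two are too few, because a decline can continue into the third. At a 20% inoculum, each passage gives log2(1/0.2), or about 2.3, doublings, which leaves little time for any cumulative injury to show. That mechanism is conjecture, and the pattern rests on one strain, so my own transfers must decide.

First, I will take one culture at 600–700 µM nitrite and seed triplicates at 20% into medium with 1 mM ammonium. I will reuse the old temperatures, add 15 °C, and read the starting nitrite.

Second, I will sample twice weekly at the warm end and every two to four weeks at the cold end. For every bottle, I need the slope of the straight part of ln(nitrite) versus time, plus the final concentration.

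Third, assuming 24 °C leads again, I will passage 21, 24 and 27 °C alongside the 18 °C control, keeping the transfer concentration and dilution fixed.

Fourth, I will plot slopes by passage. A continuing loss of rate or final nitrite against the control disqualifies a temperature, and an uncertain trend earns another passage. No model gets fitted while rates drift.

Finally, I will name the fastest stable temperature as the optimum, even if it is also the warmest stable one, and describe transient oxidation separately.

I must tell my supervisor that the lower limit needs a year or more. Those bottles will require cell-free controls and evaporation checks, and growth claims at either end will need counts.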